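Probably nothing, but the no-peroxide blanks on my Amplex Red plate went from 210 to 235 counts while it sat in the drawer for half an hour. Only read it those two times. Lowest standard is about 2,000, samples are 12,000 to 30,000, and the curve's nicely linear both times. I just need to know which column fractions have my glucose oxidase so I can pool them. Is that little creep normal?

Yes, that's normal. Amplex Red slowly oxidizes to resorufin on its own, even in the dark, so blanks drift up a little. Your 25 counts are about 1% of the lowest standard and 0.2% of the weakest sample, which won't affect which fractions you choose.

Use either read, subtract that read's blank, and pool the fractions across the activity peak.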